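Can an analysis manufacture what it detects? In electrospray mass spectrometry, bacterial surfactants bearing one sugar can give signals matching those with two, probably because sugar freed in the instrument joins intact molecules. Counting every signal lengthens the list of natural products.

Peptide preparation can do likewise. Aldehyde traces in a trialkylamine base attach to amino termini, so a single peptide appears in two forms. In each case, handling produces more species than the analyst has allowed for.

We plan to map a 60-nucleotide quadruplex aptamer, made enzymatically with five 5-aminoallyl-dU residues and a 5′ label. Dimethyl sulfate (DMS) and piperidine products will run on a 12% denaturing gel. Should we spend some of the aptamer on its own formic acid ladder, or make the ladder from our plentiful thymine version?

Here the handling is chemical cleavage, and the surplus species are fragments ending where the modified bases stood. Aminoallyl-dU gives bands in both reactions after piperidine, although the mechanism is unknown. A thymine ladder would lack those rungs and might migrate differently, inviting you to misnumber the guanines. Use the aptamer itself.

1. Prepare its ladder, and heat all reactions in 1 M piperidine at 90 °C for 30 minutes.
2. Expect ladder bands at A, G and aminoallyl-dU, with gaps at C and unmodified T.
3. Expect DMS bands at G and aminoallyl-dU, and distinguish them by the known sequence.
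4. Keep the thymine version for resolving doubtful bands, comparing patterns instead of exact mobilities.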